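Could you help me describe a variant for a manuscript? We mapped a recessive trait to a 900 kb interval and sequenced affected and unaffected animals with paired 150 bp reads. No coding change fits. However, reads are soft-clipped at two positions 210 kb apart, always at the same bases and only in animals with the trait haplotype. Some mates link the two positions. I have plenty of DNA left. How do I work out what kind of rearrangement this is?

First establish whether both positions are altered. If carriers have DNA that the reference lacks, its reads can settle on a short matching repeat at an intact site. They are clipped wherever the match ends, so the pile is sharp and perfectly associated even though nothing broke there.

1. List every cluster in the interval, with mate and supplementary positions. Search the aligned and clipped portions against the genome for shared repeats and unmatched sequence.
2. Most importantly, amplify across each site separately by long-range PCR, and sequence the products with long reads. Use homozygotes of both types, since shorter alleles amplify preferentially. Place primers in cleanly aligned flanks and allow for unexpectedly long products. A site where carriers match the reference is probably intact.
3. Correct the recovered allele with your short reads and splice it into the reference where its flanks belong.
4. Remap everyone. If that allele explains the signal, both clusters vanish. A survivor suggests misassembly or another variant.

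Until then, write only that trait-associated clipped reads map to these positions.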